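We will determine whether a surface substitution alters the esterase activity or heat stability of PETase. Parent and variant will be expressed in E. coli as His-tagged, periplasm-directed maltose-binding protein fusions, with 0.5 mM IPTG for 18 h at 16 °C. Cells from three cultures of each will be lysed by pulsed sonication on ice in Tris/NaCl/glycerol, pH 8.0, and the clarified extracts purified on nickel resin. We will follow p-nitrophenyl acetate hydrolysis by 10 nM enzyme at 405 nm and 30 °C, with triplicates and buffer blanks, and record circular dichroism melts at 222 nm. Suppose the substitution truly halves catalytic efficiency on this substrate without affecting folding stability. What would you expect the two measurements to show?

At equal active enzyme concentration and substrate well below Km, the initial rate is proportional to kcat/Km. Spontaneous hydrolysis of p-nitrophenyl acetate can be appreciable near pH 8, but the buffer blanks remove it. Imidazole also catalyses hydrolysis, although dilution of a purified stock to 10 nM should leave little, and buffer exchange removes the concern.

PETase needs its disulfides, and sonicating whole cells recovers any unexported, poorly oxidised fusion along with the periplasmic protein. This could lower the active fraction. To hide a twofold effect, however, the variant preparation would need about twice the active fraction of the parent. That is unlikely for a surface substitution that leaves stability unchanged, with both proteins expressed and purified identically. A shared inactive fraction cancels in the ratio.

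Maltose-binding protein is larger than PETase and rich in helix, so it will supply more than half of the signal at 222 nm. The melt may therefore show two transitions or a broad composite, with PETase probably unfolding first, roughly in the mid to upper 40s °C, and its partner at a higher temperature. This could obscure a small stability change and means that a single fitted midpoint should not be reported as that of PETase. It would not create a difference where none exists, and both domains should remain folded during short assays at 30 °C.

The variant should therefore show about half the parent's blank-subtracted initial rate at subsaturating substrate, while the normalised melts should overlap within error. Nearer saturation, the rate ratio will stay at one half if kcat has fallen, but move towards one if Km has risen. A substrate series would distinguish these, and melting the cleaved, repurified PETase would provide its own melting temperature if needed.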